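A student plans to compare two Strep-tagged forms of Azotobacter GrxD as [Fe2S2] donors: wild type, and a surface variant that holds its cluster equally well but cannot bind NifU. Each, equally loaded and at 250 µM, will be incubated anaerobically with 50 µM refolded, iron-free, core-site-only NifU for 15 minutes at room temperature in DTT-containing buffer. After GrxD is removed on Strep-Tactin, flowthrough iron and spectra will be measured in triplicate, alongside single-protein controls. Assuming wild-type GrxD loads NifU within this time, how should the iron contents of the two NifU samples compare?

Let's look at what a mix-and-separate transfer assay assumes. It works best with donors that keep their cluster until a partner collects it, and with acceptors that retain it during separation. NifU's core site has four cysteine ligands and should hold a cluster well. GrxD deserves more thought, because its cluster is partly ligated by exchangeable glutathione, and DTT is a competing thiol.

Could DTT carry the cluster across and make binding unnecessary? Such ligand exchange is chemically possible, so we need to size it. If 250 µM refers to GrxD monomer, we have at most about 125 µM cluster. Filling 50 µM NifU would require roughly 40% of that to leave GrxD, survive in solution and enter the core site within 15 minutes. That would be fast extraction from a protein that can be handled in its loaded form. At the usual low millimolar DTT concentrations, some background transfer is plausible, but it is unlikely to match a docked exchange over this short interval. Much more DTT or a longer incubation would make it a greater concern.

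We also have to ask whether flowthrough iron really belongs to NifU. With donor in excess, a 5% leak of fully loaded GrxD would contribute about 12 µM iron, against 100 µM for fully loaded NifU. That could raise the baseline, but it should be similar for two equally stable donors, and the GrxD-only controls will measure it. The spectra will help distinguish a bound [Fe2S2] cluster from loose iron.

We should therefore find clearly more iron in NifU incubated with wild-type GrxD, up to about two irons per monomer, with the corresponding [Fe2S2] spectrum. NifU incubated with the nonbinding variant should stay near the control background, perhaps slightly above it. If the variant unexpectedly loads NifU well, we would repeat the comparison without DTT.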